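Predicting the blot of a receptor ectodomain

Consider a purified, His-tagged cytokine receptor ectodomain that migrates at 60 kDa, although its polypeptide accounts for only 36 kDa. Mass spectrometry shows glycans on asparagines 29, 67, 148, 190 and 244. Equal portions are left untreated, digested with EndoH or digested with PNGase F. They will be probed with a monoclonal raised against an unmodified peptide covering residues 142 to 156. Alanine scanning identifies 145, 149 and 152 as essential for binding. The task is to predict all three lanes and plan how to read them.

Removing glycans usually sharpens a band, which suggests that the PNGase F lane will be strongest. However, the enzyme also converts every glycosylated asparagine to negatively charged aspartate. The digested epitope thus differs from the peptide used to raise the antibody.

First, mark occupied sites across the whole epitope and its edges. This step decides the prediction. Residue 148 lies among the essential contacts, and tolerance of alanine there does not establish tolerance of a new charge.

Second, plan for a faint or blank PNGase F lane, unless this antibody has already been shown to bind digested protein. Draw a dashed outline at 36 kDa and label it as protein present but possibly undetected. Draw the untreated band normally at 60 kDa.

Third, predict the EndoH lane separately. This enzyme cuts only high-mannose and some hybrid glycans, leaving one sugar on an intact asparagine, so detection may well survive. Mixed glycans can produce a smear from 60 kDa almost to backbone size, whereas mostly complex glycans produce little shift. Check which pattern your producer line gives.

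Fourth, stain the same digests for total protein and probe a duplicate membrane for the His tag. Judge digestion and recovery from these. An enzyme-only lane is essential here, because PNGase F runs near 35 kDa and could be mistaken for the product.

Fifth, interpret any empty lane against those controls. A stained product with a positive tag blot means that the monoclonal has lost recognition. If both blots are empty, examine transfer. If the stained product is also absent, suspect loss of protein.

Finally, if the cause matters, compare binding to synthetic peptides bearing asparagine or aspartate at 148. The warning rests on limited evidence, and conversion to aspartate remains a plausible explanation awaiting a direct test. Some antibodies bind better after deglycosylation, so validate each before equating its signal with protein amount.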